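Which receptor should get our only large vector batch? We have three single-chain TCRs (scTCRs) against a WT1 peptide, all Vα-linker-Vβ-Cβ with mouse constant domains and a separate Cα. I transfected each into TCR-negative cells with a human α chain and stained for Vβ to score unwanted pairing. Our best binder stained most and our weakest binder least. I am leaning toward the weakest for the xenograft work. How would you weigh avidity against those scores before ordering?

Hold the order, because you may not face that tradeoff. Your scores come from cells where α had only the scTCR to pair with, and under those conditions rescue is expected. In your therapeutic cells, endogenous β will take up α and your Cα will compete for the scTCR. Much of the signal may disappear, and the ranking could change.

Start by giving each candidate a CDR3α point mutation that abolishes multimer binding while preserving surface expression with Cα. When the intact parental α restores binding to this silenced version, you have true Vα replacement. An unsilenced receptor can bind just by borrowing that chain's Cα.

Then run both versions with these partners:

1. Add nothing, for background.
2. Add Cα, for intended assembly.
3. Add α, for uncontested pairing.
4. Add α and full-length β, for pairing under competition.
5. Add α and Cα, with and without β, to see how much intended binding remains.

Cover the parental α and several unrelated human chains, as they compete unequally. Murinized α chains will inflate pairing with your mouse Cβ. The β should be nonparental and from a different Vβ family, so that it neither rebuilds the original TCR nor picks up your stain.

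Read multimer and the scTCR's Vβ. CD3 is uninformative once αβ pairs form, as is Vβ for mispairing once Cα is supplied. From Vβ fluorescence, calculate (condition 4 − condition 1)/(condition 2 − condition 1). There is no validated threshold, so trust only differences exceeding replicate variation.

Shortlist whichever combines a low ratio, little restored binding and strong unsilenced binding in condition 5. Check its silenced version with parental α in primary T cells, against silenced plus Cα. Measure responses to processed antigen and a peptide titration, because saturating peptide exaggerates the problem.

If your best binder still mispairs, try a disulfide from Vα to the linker's C-terminal end and retest before ordering. Experience with this scheme is slim, and it cannot demonstrate clinical safety.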